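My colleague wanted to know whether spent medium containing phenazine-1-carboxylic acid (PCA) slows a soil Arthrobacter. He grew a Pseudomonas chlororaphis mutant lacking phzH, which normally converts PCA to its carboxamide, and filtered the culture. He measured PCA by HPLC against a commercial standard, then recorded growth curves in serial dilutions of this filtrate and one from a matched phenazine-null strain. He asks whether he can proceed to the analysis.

He can proceed with the material he has. Collecting a precursor from a blocked mutant deserves suspicion when that precursor is reactive. In particular, Pseudomonas aeruginosa phzS mutants may leave little 5-methylphenazine-1-carboxylic acid in overnight medium, which is why that compound is prepared in engineered Escherichia coli. Experience with those mutants is mixed across laboratories, and anyone relying on one should check it by mass spectrometry.

His compound, however, is unmethylated PCA. It is stable, pseudomonads readily secrete it, and he has measured it in the filtrate. Changing hosts or adding a reducing agent would solve no problem here.

He should subtract cell-free blanks, calculate the area under each growth curve and divide it by the area for the null filtrate at the same dilution. This allows for exhausted nutrients and shared secretions. He can then plot the ratio against measured PCA concentration, treating independent cultures as replicates. As usual, the two filtrates should have similar pH, because acidity affects PCA activity. A ratio that falls with dose would support inhibition by the PCA-containing medium.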